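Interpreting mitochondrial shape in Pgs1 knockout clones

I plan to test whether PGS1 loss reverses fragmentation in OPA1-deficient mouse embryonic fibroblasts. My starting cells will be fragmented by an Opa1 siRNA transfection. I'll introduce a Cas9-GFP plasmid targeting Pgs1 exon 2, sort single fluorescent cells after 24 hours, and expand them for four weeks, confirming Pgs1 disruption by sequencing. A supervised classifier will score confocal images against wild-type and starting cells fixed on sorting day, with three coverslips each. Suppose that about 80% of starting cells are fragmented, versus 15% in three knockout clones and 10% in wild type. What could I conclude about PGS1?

My classifier responds to mitochondrial shape on the day of fixation, so I need to ask whether the clones still lack OPA1 on that day. I could worry about an Opa1 mutation reverting during cloning, but there is no mutation to revert. The gene is intact, and I have only silenced it with siRNA.

That is the real difficulty. In dividing fibroblasts, a single siRNA transfection wears off in roughly a week. Growing a clone from one cell for four weeks means around twenty doublings or more, diluting the siRNA at least a millionfold. OPA1 should have recovered long before imaging, while my fragmented comparator was fixed with the knockdown still active.

What would I see if PGS1 loss did nothing? The clones would regain fusion and look nearly wild type, just as 15% against 10% suggests. Sequencing confirms the Pgs1 edit but cannot separate these explanations.

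So I could not conclude that PGS1 loss reverses fragmentation. Recovery of OPA1 is the likeliest explanation, and at most I could say that Pgs1 disruption alone causes little fragmentation. I would blot the clones for OPA1, expecting it to be back. Then I would give established Pgs1 knockout clones and non-targeting control clones fresh Opa1 or control siRNA, and image them together at about 72 hours, confirming equal depletion. Less fragmentation in the knockouts, restored by re-expressing PGS1, would show protection. To test reversal of established fragmentation, I would remove PGS1 from a stable Opa1 mutant line.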